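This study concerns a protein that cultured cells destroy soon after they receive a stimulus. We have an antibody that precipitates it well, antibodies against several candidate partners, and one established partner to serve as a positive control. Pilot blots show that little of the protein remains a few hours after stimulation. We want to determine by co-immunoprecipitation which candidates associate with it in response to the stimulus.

The primary comparison will be vehicle versus brief stimulation, with no proteasome inhibitor in either arm. An inhibitor would preserve the bait, but it can weaken one real interaction while strengthening another. Abundant bait and a strong positive control would therefore not validate a negative. Treating both arms equally could still suppress the difference we seek.

1. We will blot bait and partners across an inhibitor-free time course, then choose an early harvest at which binding is detectable. Some bait loss is acceptable, and we will offset it with more cells.
2. Control IgG precipitations will use stimulated lysate.
3. Binding will be calculated as background-subtracted partner signal divided by precipitated bait signal.
4. If material permits, we will add vehicle and stimulus arms with inhibitor, since some partners benefit from it.

Any candidate tested only with inhibitor and not seen will be recorded as "undetected in proteasome-inhibited cells" until retested with and without it side by side. Evidence for this interference is thin and its frequency is unknown, so that retest will decide each case.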